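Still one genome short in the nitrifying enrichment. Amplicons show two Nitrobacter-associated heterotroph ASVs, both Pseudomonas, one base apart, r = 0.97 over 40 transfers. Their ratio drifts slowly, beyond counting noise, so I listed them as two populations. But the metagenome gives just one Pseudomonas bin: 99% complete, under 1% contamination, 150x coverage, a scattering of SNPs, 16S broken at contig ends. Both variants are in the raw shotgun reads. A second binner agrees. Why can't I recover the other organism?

Probably nothing is missing. The two ASVs may well be differing 16S copies within one genome, common in Pseudomonas, and drift does not exclude that. It can come from technical bias, or from strains that share both variants in different copy numbers. If there are two strains, you have probably recovered both, collapsed into one bin. Nearly identical strains co-assemble, and neither binners nor contamination scores can separate them.

1. BLAST both ASVs against complete genomes of your bin's closest relatives. Exact matches at separate loci in one genome support merging them, especially if the copy ratio resembles your read ratio. Absence leaves it open, since your strain may be unsequenced.
2. Check the drift. Steps matching sequencing runs or PCR batches, around a simple ratio such as 3:1, suggest one genome plus technical bias. Rerun early, middle and late DNA together.
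3. Map reads to the bin and examine SNPs in single-copy genes, using inStrain or similar. Minor alleles clustered at one frequency across the genome indicate a second strain. At 150x, one above roughly 5 to 10% should show. SNPs confined to repeats suggest mismapping.
4. Shotgun sequence the transfers with the most different ratios. SNP frequencies moving together with the ASV ratio would confirm two lineages.
5. For separate genomes, plate on R2A or King's B, Sanger sequence the 16S of about 20 purified colonies, and sequence each type with long reads. A persistent double peak means both variants share a genome.

More binning will not help, and the broken 16S is normal for repeated operons. Meanwhile, report one Pseudomonas genome with two 16S variants and possible strain variation.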